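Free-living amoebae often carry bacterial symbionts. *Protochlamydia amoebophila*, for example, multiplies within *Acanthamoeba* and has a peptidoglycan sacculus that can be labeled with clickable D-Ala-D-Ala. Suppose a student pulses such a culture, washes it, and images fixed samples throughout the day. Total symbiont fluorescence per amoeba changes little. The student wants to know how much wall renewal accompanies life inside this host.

A constant amount of label can mean either little loss or continual replacement. Wall label obeys dL/dt = I − kL, where I is incorporation and k is the turnover constant. When free or precursor-bound probe survives the wash, L can settle near I/k. Division spreads this steady total among more bacteria, just as it would for a stable wall, so adjusting for growth resolves nothing. Excess unlabeled dipeptide may also fail to stop the input.

The essential task is therefore to bring I to zero. Screen for a fast, reversible inhibitor that prevents labeling when applied alongside the probe. MP265 at 125 µM is a candidate, but its usefulness in *Chlamydia* does not guarantee activity here. Do not substitute β-lactams, which permit incorporation, or D-cycloserine, which favors it by depleting native dipeptide.

Next, transfer pulsed and washed cultures into inhibitor, vehicle, or excess D-Ala-D-Ala. Fix portions at 0, 5, 15, 30, 45 and 60 minutes and each hour afterward. Return additional inhibited cultures to drug-free, probe-free medium after one hour, and fix them 30 and 60 minutes later. Renewed fluorescence shows that active symbionts are using stored or recycled label. Stronger recovery with D-cycloserine supports that reading.

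Measure integrated fluorescence per amoeba, subtract background, and fit the inhibited series to L(t) = A·exp(−kt) + C. The half-life is ln(2)/k and describes loss during synthesis arrest, which may differ from normal degradation. Use a bacterial counterstain and a viability assay to exclude destruction of the symbionts, and repeat with another inhibitor.

The evidence for fast hidden turnover comes from a species with a narrow, dynamic ring, and a complete sacculus may be much more durable. Persistence under a verified block would establish slow turnover, and agreement between blocked and ordinary chases would justify the student's simpler design.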